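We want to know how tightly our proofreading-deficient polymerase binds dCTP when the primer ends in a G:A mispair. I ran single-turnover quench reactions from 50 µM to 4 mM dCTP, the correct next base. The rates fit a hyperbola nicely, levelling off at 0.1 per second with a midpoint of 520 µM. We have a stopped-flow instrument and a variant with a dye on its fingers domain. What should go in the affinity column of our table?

Measure dCTP binding directly with the labelled enzyme, and list 520 µM as Km. A rate midpoint, K½, can lie severalfold to about tenfold above the net Kd even when release is much faster than chemistry. A second nucleotide may bind weakly and accelerate incorporation, so that rates keep climbing after the active site is full without spoiling the hyperbola.

1. Confirm that the dye preserves activity and fidelity. Block chemistry with a dideoxy version of your primer, keeping DNA in excess over enzyme. Nonhydrolyzable nucleotides can be poor mimics.

2. Titrate dCTP at equilibrium, starting near 1 µM so that you cannot miss tight binding. Correct for dilution and inner-filter absorption, and fit the net Kd. Comparing this with 520 µM is the central test.

3. Record stopped-flow binding from 20 µM to several millimolar at constant free magnesium. Fit kobs = kclose[N]/(Kground + [N]) + kopen, where [N] is dCTP concentration and Kground describes binding before closure.

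4. Measure release by trapping free dCTP with excess unlabelled enzyme on extendable DNA. The rate should match kopen, and Kground/(1 + kclose/kopen) should match the titration.

5. Repeat the stopped-flow series to completion with the normal primer, and collect matching quench data. The missing 3′-OH could itself cause part of any gap.

6. Fit all raw data globally by numerical integration, sharing constants between primers only where the data allow. Start with the simplest model. Extra equilibrated conformations cannot separate K½ from net Kd, so test a nucleotide-activated branch if the gap remains. Check every parameter with confidence contours.

7. Calculate the share of product formed through any such branch, which may matter mainly above physiological concentrations.

Tabulate ground-state Kd, net Kd and K½ separately, naming the primer. The second site is inferred from fitting for one polymerase and one mismatch, so let your own data decide whether you need it.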